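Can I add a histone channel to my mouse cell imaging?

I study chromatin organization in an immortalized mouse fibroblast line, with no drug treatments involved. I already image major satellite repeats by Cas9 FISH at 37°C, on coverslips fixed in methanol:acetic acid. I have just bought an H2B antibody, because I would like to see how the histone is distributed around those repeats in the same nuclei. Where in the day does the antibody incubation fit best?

Histones wash out in methanol:acetic acid, but an immunostain completed beforehand stays put, even without formaldehyde. Staining your usual coverslips would therefore miss most H2B. Instead, fix in 100% methanol (5 minutes, −20°C), wash, block, and finish both primary and fluorescent secondary incubations. Then refix in 1:1 methanol:acetic acid (20 minutes, −20°C), wash and run FISH. Contrast may suffer, so be cautious with intensities. Experience varies among labs, and the evidence comes from human lines. Check against a methanol-only coverslip that H2B still follows the DNA stain, without diffuse peripheral signal.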